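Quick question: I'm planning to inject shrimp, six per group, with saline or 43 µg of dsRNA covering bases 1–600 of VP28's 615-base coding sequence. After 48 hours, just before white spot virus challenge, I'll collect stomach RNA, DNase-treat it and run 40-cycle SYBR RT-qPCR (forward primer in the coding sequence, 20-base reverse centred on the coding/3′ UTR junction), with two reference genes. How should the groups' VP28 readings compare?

Since you're sampling before challenge, neither group should contain viral VP28 message, provided the stock is virus-free. The question is whether anything you injected can imitate it. Some dsRNA could well reach the stomach and persist for 48 hours. It would come through extraction, survive DNase and be at least partly reverse transcribed, and 43 µg is roughly 60 trillion molecules, so even a small residue deserves a look.

The primer positions settle this. A 20-base reverse primer centred on the end of a 615-base coding sequence covers about positions 606 to 625. Your dsRNA stops at 600, so it contains none of that site. The forward primer may bind and extend on cDNA from the injected material, but the product ends before the reverse site. That gives only linear copying, at most about 40 copies per template, compared with the roughly billionfold amplification that a small amount of true target gets. It is unlikely to produce a SYBR amplification curve.

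The preparation could also carry some of its DNA transcription template. A 1–600 template lacks the reverse site too, and even a clone of the complete coding sequence would match only ten bases of that primer, which is a poor basis for priming at normal annealing temperatures. Dilution in the animal and your DNase step reduce that risk further. SYBR itself will report primer dimers or misprimed products late in 40 cycles, but melt curves compared with no-template and positive controls should distinguish these from the real amplicon.

Both groups should therefore read as negative for VP28, with no Cq or only sporadic late nonspecific signals, while both reference genes amplify normally. You should see no real elevation in the dsRNA group, even if plenty of injected RNA remains. Report both as not detected, without calculating a fold change.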